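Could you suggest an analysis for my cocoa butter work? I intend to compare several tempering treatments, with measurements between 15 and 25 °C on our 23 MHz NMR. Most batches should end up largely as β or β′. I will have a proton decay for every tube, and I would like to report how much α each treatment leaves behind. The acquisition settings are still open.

Add echoes before you collect anything: take about 100 µs of free induction decay, then a CPMG train through the liquid decay. With batches like yours, the standard three-term fit with one fixed sinc reports about a fifth of the signal as α that diffraction cannot find, so good tempering would look incomplete.

Fit the entire record with these components, letting only their non-negative amplitudes vary:

- For α, take 20 Gaussians, exp[−½(t/T)²], with T evenly spaced over 11–13 µs.
- For β/β′, take 40 curves, exp[−½(Bt)²]·sin(At)/(At), with A evenly spaced over 0.145–0.190 µs⁻¹. Tune B on your data from about 0.06 µs⁻¹, then hold it.
- Include 100 log-spaced exponentials, exp(−t/T), in each of 17–45 µs (also β/β′), 50 µs–2 ms (semisolid) and 2 ms–1.2 s (liquid).

Divide each class's summed amplitude by the total. Most of the false α goes away, though the evidence covers just one butter and instrument. Report the fractions as semi-quantitative, and confirm your preferred treatment by diffraction.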